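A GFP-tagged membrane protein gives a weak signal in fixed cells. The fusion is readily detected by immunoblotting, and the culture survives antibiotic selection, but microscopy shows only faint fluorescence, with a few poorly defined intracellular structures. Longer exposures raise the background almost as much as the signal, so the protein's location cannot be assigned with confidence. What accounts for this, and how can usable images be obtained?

My best bet is that there is too little fluorescent GFP to rise above autofluorescence, and anti-GFP staining is the most useful fix. A blot pools many cells and also detects nonfluorescent protein. Compare live and fixed cells with untransfected controls at identical settings.

1. If live cells are also dim, expression is probably low or GFP folds poorly. Stain with anti-GFP, typically at 1:500, and an Alexa 647 secondary, since autofluorescence is lower in far-red. If only some cells stain, sort or clone them, because resistance does not guarantee expression.

2. If live cells are brighter, processing is responsible. Use fresh 4% paraformaldehyde for 10 to 15 minutes, quench with 50 mM ammonium chloride and permeabilize with 0.1% saponin, keeping it in the antibody solutions. Avoid methanol and glutaraldehyde.

3. If live puncta brighten promptly in 50 mM ammonium chloride at pH 7.4, GFP is quenched in acidic compartments. It can stay dim even after fixation and storage in PBS, possibly because some acidity remains. Permeabilize and image at neutral pH, and check that the puncta brighten.

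Check that the blot band is the expected size, and use a high numerical aperture oil objective with No. 1.5 coverslips. Stain untransfected cells too, since those faint structures could be autofluorescent lysosomes. If the signal remains poor, move the tag to the other terminus, preserving targeting signals, or stain the protein itself.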